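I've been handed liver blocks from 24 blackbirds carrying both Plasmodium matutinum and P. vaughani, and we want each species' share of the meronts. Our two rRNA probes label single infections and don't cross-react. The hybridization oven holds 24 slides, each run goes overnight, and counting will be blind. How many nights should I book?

Two slides per bird suggests two nights. But then I'd be building a whole from separately recognised parts, with nothing to show what escaped. Any step that recovers some sequences better than others shrinks the unlucky ones, however thoroughly I sample afterwards. Bacterial genomes assembled from short reads can look almost complete while lacking many transfer RNA genes, because the repeats holding them drop out, and deeper sequencing doesn't restore them.

My slides could look equally convincing while one species went partly unstained, and I'd wrongly call it the minor parasite. Probes with controls like ours do sometimes miss meronts in co-infected tissue. Poor access to folded rRNA is one untested explanation.

Because the shortfall comes and goes, all 24 birds need a genus probe on the section between their two species sections. That makes 72 hybridizations, so I'll book three nights, plus a fourth to make room for controls and repeat genus sections. A further section per block gets haematoxylin and eosin. Wherever the summed species densities trail the genus density by more than the repeats vary, I'll divide by the genus density and list the gap as unassigned.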